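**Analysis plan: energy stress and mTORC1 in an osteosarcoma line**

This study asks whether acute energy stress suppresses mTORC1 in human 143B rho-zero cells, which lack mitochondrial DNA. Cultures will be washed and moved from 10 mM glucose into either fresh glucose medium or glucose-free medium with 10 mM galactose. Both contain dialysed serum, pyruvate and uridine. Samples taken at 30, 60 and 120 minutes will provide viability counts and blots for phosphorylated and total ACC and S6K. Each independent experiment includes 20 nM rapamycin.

The primary comparison will be galactose against glucose at each time point. Galactose fails as an energy stress when cells compensate through respiration, as LPS-activated dendritic cells do, because AMPK then remains off and mTORC1 remains on. Cells without mitochondrial DNA cannot carry out oxidative phosphorylation. They have no such compensation available, so the exchange restricts their main ATP source and the design can stand.

Each phosphorylated band will be divided by its total protein signal and expressed relative to the time-matched glucose control from the same experiment. We will report mean log ratios with confidence intervals, treating independent experiments as the replicates. The rapamycin lane will define the pS6K signal that corresponds to inactive mTORC1.

An increase in pACC will confirm AMPK activation, and an accompanying decrease in pS6K will be read as suppression of mTORC1 during energy stress. The time course will establish the onset. Because these cells cannot survive for long on galactose, time points with reduced viability will be reported separately and excluded from the signalling conclusion.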